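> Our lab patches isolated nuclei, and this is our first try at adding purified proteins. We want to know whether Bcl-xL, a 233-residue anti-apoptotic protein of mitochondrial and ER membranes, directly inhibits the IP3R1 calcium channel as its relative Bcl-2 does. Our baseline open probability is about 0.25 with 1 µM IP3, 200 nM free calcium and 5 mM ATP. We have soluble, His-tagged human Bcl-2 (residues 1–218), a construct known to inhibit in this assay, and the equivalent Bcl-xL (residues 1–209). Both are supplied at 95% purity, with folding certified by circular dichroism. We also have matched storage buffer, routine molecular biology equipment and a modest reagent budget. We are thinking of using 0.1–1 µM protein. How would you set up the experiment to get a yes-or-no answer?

Your recording conditions look suitable. An open probability of 0.25 leaves room to see inhibition, and although strong stimulation could mask a weak inhibitor, Bcl-2 will show whether a comparable effect is detectable. Access is also manageable, since the channel's cytosolic face points into the pipette in an on-nucleus patch, so the protein goes there. Gross misfolding is unlikely given the circular dichroism, and matched buffer covers the vehicle.

That leaves whether the constructs are really equivalent. Both lack the C-terminal membrane anchor. Removing it makes Bcl-2 soluble, and is acceptable because the remainder still inhibits. Nothing you have establishes that for Bcl-xL. Its missing 24 residues might contact the channel or concentrate a weakly binding protein at the membrane. Inhibition by residues 1–209 would therefore be informative, but no effect would leave your question open, even with a perfect Bcl-2 control.

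Must you accept the truncation? From what I know of these proteins, rather than from your data, full-length Bcl-xL is much more tractable than full-length Bcl-2. Its tail can tuck into its own or a partner's hydrophobic groove, and it can be recovered in soluble form from bacteria. I cannot say that the tail is required, but I am fairly confident that the risk justifies a modest purification.

I would therefore make full-length Bcl-xL your main test protein. Use an N-terminal His tag, purify it without detergent, exchange it into your storage buffer, and confirm by intact mass that the tail has survived. Interleave patches containing buffer, Bcl-2, full-length Bcl-xL or your truncated version, starting at 1 µM with IP3, ATP and free calcium unchanged. Compare open probability across roughly ten nuclei per condition, then test 0.1 and 0.3 µM.

A reproducible fall with full-length protein means yes, as directly as a native membrane can show. If Bcl-2 inhibits and the full-length data exclude a comparable fall, the answer is no under these conditions. Do not call it no from residues 1–209 alone.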